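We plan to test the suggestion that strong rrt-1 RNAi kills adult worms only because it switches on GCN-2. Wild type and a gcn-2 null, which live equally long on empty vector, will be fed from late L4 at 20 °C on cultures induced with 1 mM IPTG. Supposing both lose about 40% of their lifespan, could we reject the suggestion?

Matching curves under severe loss of an essential function often call for caution. A defence that helps against moderate damage is probably swamped by heavy damage, and at this induction the extra sensitivity of gcn-2 mutants is indeed hidden. That misleads anyone who is asking whether GCN-2 protects.

You are asking whether the killing requires GCN-2. If it did, worms without the protein would be spared, and in your supposed result they still die early. Whatever difference a gentler dose might uncover, it could not undo that observation.

So yes, you could reject it. Stay with 1 mM, since strong knockdown is what the suggestion concerns, compare each strain with its own empty-vector control, and report that this treatment shortens life even in the absence of GCN-2.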